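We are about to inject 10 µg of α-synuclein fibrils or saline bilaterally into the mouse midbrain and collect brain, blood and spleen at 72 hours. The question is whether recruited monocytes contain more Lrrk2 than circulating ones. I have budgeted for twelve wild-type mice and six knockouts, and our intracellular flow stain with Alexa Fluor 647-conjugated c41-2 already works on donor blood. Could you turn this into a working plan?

Lrrk2 is scarce in mouse myeloid cells, with cultured macrophages carrying around one-fifth of the human amount. Your wild types could look just like your knockouts, whichever clone you buy.

1. Change the order first. Measure BAC transgenics overexpressing normal mouse Lrrk2 from its native promoter (JAX 012466), whose macrophages approach human levels. Retain the knockouts and add a few nontransgenic littermates.

2. Before any surgery, titrate the antibody on fixed, permeabilized splenocytes to best separate transgenic from knockout CD11b-positive cells. The evidence for this design is thin, so let the littermates show whether you can detect native protein.

3. Inject transgenics and knockouts. Digest perfused midbrains in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.

4. Gate live CD11b-positive, CD45-high, Ly6G-negative infiltrates. Keep both Ly6C subsets, since the negative one may be brightest.

5. Subtract the matching knockout median from each transgenic median, then compare brain with blood within each animal.

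Describe your findings as coming from overexpressing mice. For native levels, immunoblot sorted cells.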